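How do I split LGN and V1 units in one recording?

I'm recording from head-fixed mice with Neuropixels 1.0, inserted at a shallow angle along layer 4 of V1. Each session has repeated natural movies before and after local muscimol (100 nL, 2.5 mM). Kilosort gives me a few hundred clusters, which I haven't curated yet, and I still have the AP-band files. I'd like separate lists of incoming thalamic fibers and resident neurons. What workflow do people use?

Look for units that are still ticking over in otherwise silent cortex. Don't search for unaffected ones: muscimol in V1 can take away about 80% of an LGN axon's firing too. Reduced corticothalamic feedback or presynaptic GABA-A receptors could be responsible, but the cause is unsettled.

1. Curate gently. Fibers often look tiny (around 25 µV), multipeaked or spread out, and Kilosort may call them multiunit.

2. Build all-channel means from the AP band with as many as 50,000 spikes each, compensating for staggered channel sampling. View a window of several milliseconds, clipped at about 5 µV. A fiber's initial spike is followed by a second hump extending beyond 1 ms and across more than 10 channels. Spike narrowness won't identify it.

3. Map where the drug worked, meaning that resident neurons barely fire. Analyze only those regions, and remove units whose waveforms shifted.

4. Tabulate the rate under muscimol and the retained fraction, which is that rate over the pre-drug rate. Ballpark values are a fifth for fibers and a fiftieth for neurons. This is the crucial comparison, and you must make it among neighbors within a session. Individual units vary a lot, no tested dividing line exists, and fast-spiking interneurons lack a benchmark of their own.

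5. If you can, finish sessions by putting tetrodotoxin into LGN (100 nL at 100 µM). Fibers should go to virtually zero.

6. Mark a unit "putative" if it has both the hump and leftover firing, and "confirmed" if LGN silencing then stops it. Keep a third list for conflicts, because an underdosed neuron also fires on.

As a sanity check, fibers should gather around layer 4 and have lower Fano factors (spike-count variance over mean) across movie repeats.

Not every lab gets the same result, and dose, brain state and insertion angle may matter, so try step 5 on your rig before trusting the lists.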